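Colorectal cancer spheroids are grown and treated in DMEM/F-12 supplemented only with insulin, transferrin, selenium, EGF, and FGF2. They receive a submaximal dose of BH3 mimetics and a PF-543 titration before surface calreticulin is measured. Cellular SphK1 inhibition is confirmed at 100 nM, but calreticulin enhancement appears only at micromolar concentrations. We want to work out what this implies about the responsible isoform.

A dose threshold reflects which enzyme matters only if inhibition deprives cells of its product. Serum can break that link by supplying sphingosine-1-phosphate, which would call for testing in delipidated FBS. This medium contains neither serum nor that lipid, so the usual reasoning applies.

At each dose, divide the combination signal by the signal from mimetics alone. No enhancement at 100 nM, with SphK1 blocked, means SphK1 inhibition is insufficient here. PF-543 engages SphK2 at roughly 1.25–2.5 µM, so favor SphK2 involvement or an off-target effect, and distinguish them genetically in the same medium.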